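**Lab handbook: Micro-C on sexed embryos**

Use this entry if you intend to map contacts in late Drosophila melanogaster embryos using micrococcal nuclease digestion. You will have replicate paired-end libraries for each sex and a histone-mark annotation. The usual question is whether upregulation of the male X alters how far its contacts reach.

1. Expect the male X slope to be about 0.1 less negative than the autosomal slope. This is known from Hi-C, and Micro-C samples the same chromosomes.
2. Record pairing status separately from coverage. Whatever enzyme you use, the male X is both unpaired and compensated, so equal depth cannot isolate upregulation.
3. Subsample raw reads until the compared regions have equal coverage, to exclude a depth artefact.
4. Make 25 kb matrices and balance each chromosome individually. Omit the first two diagonals, where ligation artefacts concentrate.
5. Separate active from inactive chromatin, because active regions decay more slowly even when paired.
6. Within each class, take the median signal P at each distance s and fit log P = a + b log s over 50–375 kb.
7. Compare the male X with the autosomes and with the female X, which controls for sequence.
8. If neither class differs beyond replicate scatter, continue normally. If only the active class does, follow up activity. If both do, schedule a perturbation of pairing alone or compensation alone before attributing the shift.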